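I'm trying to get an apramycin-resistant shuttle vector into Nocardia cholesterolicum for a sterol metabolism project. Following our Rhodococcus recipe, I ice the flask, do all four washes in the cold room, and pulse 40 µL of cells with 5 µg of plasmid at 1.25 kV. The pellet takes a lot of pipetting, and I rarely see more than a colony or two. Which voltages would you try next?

Move your washes to room temperature first. Skip icing the flask, wash three times in water and once in 10% glycerol at 2,400 × g for 10 minutes each, then ice only the finished suspension and pulse immediately.

Cold that suits Rhodococcus can make this species clump, as your stubborn pellet suggests. Buried cells probably meet little DNA, so changing voltage is unlikely to rescue them. The evidence is limited to one strain, so wash half the culture cold, equalize density and final chilling, and compare clumping and transformant counts.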